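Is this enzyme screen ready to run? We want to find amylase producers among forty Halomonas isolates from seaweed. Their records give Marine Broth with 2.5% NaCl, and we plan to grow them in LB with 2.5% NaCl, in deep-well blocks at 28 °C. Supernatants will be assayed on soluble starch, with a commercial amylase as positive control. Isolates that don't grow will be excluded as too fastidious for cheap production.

Your exclusion rule rests on a concentration borrowed from another medium. Growth requirements aren't always independent of each other: swap the base, and the useful range of an ingredient you never touched may move. A screen run only at the old value then rejects candidates because of the conditions chosen for them.

In your blocks, that ingredient is NaCl. An excellent amylase producer could fail at 2.5% in LB, be written off as needing costly nutrients, and never reach the starch assay. The positive control would look fine throughout.

So change the growth step first. Halomonas strains frequently want more salt in LB than in Marine Broth. The reason hasn't been established, but most low-salt strains that fail after a matched transfer will grow at 8% NaCl without any supplement, so that failure is no proof of fastidiousness.

Use 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre as your default. Run a second block at 20 g, since some isolates prefer it, and a Marine Broth block for viability. Give precultures from the freezer up to 14 days, and confirm growth with a second passage in the same medium. Exclude a viable isolate from the LB screen only when it fails at 8%, 2% and your original 2.5%.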